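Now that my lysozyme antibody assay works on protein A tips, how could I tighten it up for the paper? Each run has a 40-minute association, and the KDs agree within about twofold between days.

Twofold agreement between days is normal for BLI, so you're already in good shape. I'd keep the assay, check the capture, and collect a final, consistent set of runs.

1. Use five to seven concentrations spanning roughly 0.1 to 10 times the KD, freshly diluted from one aliquoted stock measured by A280. Concentration errors go straight into the KD.
2. Load to the same level each time, using the lowest that gives a clean signal. Halve it once to check that the rates hold.
3. Subtract a loaded tip in buffer, and test an irrelevant IgG at the top concentration. Lysozyme is positively charged and can stick, in which case try 300 mM NaCl.
4. Keep the 40-minute association if the low concentrations need it to reach equilibrium. For kinetic fitting, five to ten minutes may do, provided the upper curves bend clearly. Allow enough dissociation to lose at least 5%, preferably more.
5. Confirm the curve shapes and constants once on amine-reactive tips. Some antibodies leave protein A faster after binding antigen, which the buffer reference misses, so long associations can plateau falsely. If only the protein A curves flatten early or sag, use covalent coupling.
6. Fix the temperature and shaking speed, and give the tips and plate ten minutes to equilibrate.

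Report the geometric mean KD and spread from three independent runs, along with both rate constants, and show the traces with global 1:1 fits and residuals.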